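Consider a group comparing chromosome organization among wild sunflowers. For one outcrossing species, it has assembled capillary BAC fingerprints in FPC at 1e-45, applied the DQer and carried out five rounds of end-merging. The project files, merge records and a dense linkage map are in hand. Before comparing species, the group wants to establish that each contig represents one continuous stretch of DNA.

Most people would first audit the loosest merges or rebuild more strictly. Both can miss chimeras, because false joins with strong band sharing form in the initial build and often withstand the DQer and even 1e-60. Their questionable (Q) clones remain, however. Divide each contig's Q count by its clone count, and begin marker testing above about 20%. Let the markers decide: two or more clones on each of two chromosomes establish a chimera. Experience differs among laboratories, so check that Q-rich contigs really fail more often than randomly chosen low-Q ones.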